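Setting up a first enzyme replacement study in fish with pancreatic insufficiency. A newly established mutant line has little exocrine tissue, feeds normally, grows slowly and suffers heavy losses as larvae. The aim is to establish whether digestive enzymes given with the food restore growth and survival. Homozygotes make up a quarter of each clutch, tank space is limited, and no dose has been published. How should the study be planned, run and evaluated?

I would run a small dose-finding pilot, then a replicated trial, using porcine pancreatin because it supplies protease, lipase and amylase together. Assuming these are zebrafish, start at first feeding, around five days after fertilisation. First record when untreated mutants die, so you can choose an endpoint just beyond the main losses.

For the pilot, try 0, 0.5, 2 and 5% of dry feed weight, treating these as exploratory doses. Bind the powder to a fine larval diet with a little cooled gelatin and dry without heat. Assay activity after five and fifteen minutes in tank water, since leaching is a likely cause of failure. Feed small meals three or four times daily and remove leftovers. If larvae need rotifers, give every tank the same small ration after the test feed.

For the main trial, compare the best tolerated effective dose with the same amount of heat-inactivated pancreatin, which controls for added nutrition. Rear mixed siblings and genotype at the end, giving you healthy controls in every tank. Six tanks of 40 per diet, about ten mutants each, is a reasonable start, adjusted for pilot variability. Split at least three clutches across both diets, randomise positions and code the feeds. If a pancreatic reporter allows early sorting, use it to save space and reduce competition from larger siblings.

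Count daily, genotype recovered bodies and set humane endpoints in your approved protocol. Dead larvae vanish quickly, so confirm the starting ratio in spare embryos. Make mutant survival the primary outcome and standard length the second, accounting for tank and clutch in the analysis. Interpret them together, because saving the smallest fish can lower mean length.

Rescue means that active enzyme narrows the gap between mutants and siblings. If it fails, check gut digestion with a quenched fluorescent substrate before raising the dose. Poor delivery calls for encapsulation, while a predigested diet tests whether digestion is limiting at all.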